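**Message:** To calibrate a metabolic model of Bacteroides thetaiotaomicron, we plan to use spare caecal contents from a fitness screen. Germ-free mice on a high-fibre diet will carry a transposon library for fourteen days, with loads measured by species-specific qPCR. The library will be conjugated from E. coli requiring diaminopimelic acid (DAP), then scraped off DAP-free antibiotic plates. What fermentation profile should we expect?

**Reply:** Your calculation divides the output of a whole habitat by the numbers of one resident, although two organisms go into preparing the dose. Whenever an uncounted organism persists, whatever it makes or eats gets entered in the other's account.

From Bacteroides alone, expect mainly acetate, succinate and propionate. Surviving E. coli could add formate, lactate or ethanol and move acetate and succinate, and your model would absorb all this as Bacteroides physiology. Neither the frequency nor the metabolic effect of carryover is established, but E. coli able to grow in germ-free mice commonly reaches 10⁹ cells per gram.

Antibiotic plates without DAP don't guarantee the donor's removal, and your qPCR would look normal with it present. Before fitting anything, plate the outgrown inoculum aerobically with and without DAP. Also shotgun-profile the caecal DNA beside germ-free samples, extraction blanks and a donor spike, confirming any E. coli by culture and donor-specific markers. Estimate each species' load by multiplying its genome-size-corrected share of bacterial reads by total cells per gram from flow cytometry. If both are present, calibrate on mice given a pure culture or a verified donor-free library.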